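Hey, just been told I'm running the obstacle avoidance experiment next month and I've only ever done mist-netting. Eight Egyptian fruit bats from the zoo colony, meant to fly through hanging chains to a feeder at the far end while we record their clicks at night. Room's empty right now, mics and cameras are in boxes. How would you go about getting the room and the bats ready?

I'd teach them to fly to the feeder with the lights on first, then add darkness and chains. These bats rely heavily on vision, and in near darkness may fail to learn a route they could fly once it's familiar. Allow at least three weeks, and confirm ethics and zoo approvals and your rabies cover now.

1. Seal gaps, line hard surfaces with acoustic foam, and hold about 25°C. Fix a start perch and roomy feeder at opposite ends, marking their positions.
2. Mount two or more infrared cameras with illuminators, plus ultrasonic mics sampling at 250 kHz or more. Synchronize them, calibrate the flight space, and record a dummy trial.
3. In week one, let the bats explore together at about 28 lux, eating banana at the feeder. Train before their main meal and weigh daily.
4. In week two, keep the lights on and fly them singly for 15 to 20 minutes, starting near the feeder and moving back. Aim for eight landings in ten on two consecutive days, counting those that take several approaches.
5. In week three, fade to infrared only and retrain each bat to the same criterion, which may take extra days. Then add chains about a metre apart before narrowing the gaps. Go back a step if anyone stalls.

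Rearrange the chains between test trials so they can't memorize a path. Plastic ones are gentler in collisions, and a numbered ceiling grid makes changes quick. Ask the keepers to start using your feeder in the colony now, which gives you a head start.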